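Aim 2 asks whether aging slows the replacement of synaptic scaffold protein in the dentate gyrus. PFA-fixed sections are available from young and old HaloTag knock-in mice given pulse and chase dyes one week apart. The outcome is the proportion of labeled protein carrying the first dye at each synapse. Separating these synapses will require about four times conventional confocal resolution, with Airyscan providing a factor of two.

We will calculate pulse/(pulse + chase) from calibrated concentrations in unsoftened sections, because proteolysis or denaturation could remove labeled protein. After light anchoring (0.033 mg/ml acryloyl-X, 1 hour), tissue will be embedded in 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide. Three 1-hour exchanges of pure water should yield twofold enlargement, whereas PBS would fall short. Because laboratories report differing outcomes, one pilot section must first show the expected landmark separation, no cracks or warping, and preserved background-subtracted fluorescence totals across matched regions.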